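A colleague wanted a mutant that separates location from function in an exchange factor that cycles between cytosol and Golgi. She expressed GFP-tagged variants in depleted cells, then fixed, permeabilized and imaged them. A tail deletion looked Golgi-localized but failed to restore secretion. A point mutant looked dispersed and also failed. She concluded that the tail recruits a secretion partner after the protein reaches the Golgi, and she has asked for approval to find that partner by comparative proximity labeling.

The proteomics should wait, because its interpretation depends on the deletion reaching the Golgi as efficiently as wild type. If it mostly stays in the cytosol, many Golgi neighbors will lose labeling, whether or not they bind the tail.

The present images cannot settle this. Permeabilization can drain the soluble pool and leave a small bound population looking prominent, concealing even a severalfold defect. The dispersed point mutant offers no assurance, since variants with equally poor targeting can look different once fixed. Preparation can also remove real Golgi signal, so that mutant needs retesting as well.

I recommend the following work first.

1. Express wild type and both mutants at comparable levels close to endogenous. Include free GFP to estimate the cytosol that overlaps the Golgi.
2. Label living cells with 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for 30 minutes.
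3. Acquire live confocal images at 37°C, recording the dim cytosol while keeping the Golgi below saturation.
4. Mask the Golgi from the ceramide channel alone, starting at the image mean plus five standard deviations. Outline cells using the GFP channel mean. Inspect and adjust, then hold the rule constant.
5. Subtract background and calculate 100 × summed Golgi GFP / summed cellular GFP for 20 to 30 cells per construct across independent transfections. Judge the result against wild type, which may itself be mostly cytosolic.
6. Compare each construct after processing. Findings elsewhere are mixed, and this will show whether her protocol distorts this protein.

A crude membrane pellet is no substitute, because poorly targeted protein can still sediment with total membranes.

If the deletion's live share matches wild type, the partner search is justified. If it is much lower, weak recruitment could explain the failed rescue, and she needs a different mutant to separate location from function.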